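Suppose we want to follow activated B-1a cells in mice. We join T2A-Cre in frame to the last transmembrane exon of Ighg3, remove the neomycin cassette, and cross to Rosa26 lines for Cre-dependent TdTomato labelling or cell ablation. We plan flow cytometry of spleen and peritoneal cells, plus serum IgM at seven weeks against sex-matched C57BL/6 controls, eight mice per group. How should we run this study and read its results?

We would read TdTomato as a record of Ighg3 expression in a cell or its ancestors, and lower serum IgM after ablation as evidence that this population supplies it. Germline transcription precedes switching, so labelled cells may still express IgM. We therefore stain for IgM and IgG3 alongside CD19, CD5, CD43 and CD23 to establish which are B-1a cells.

A general defect in B cell development would undo that reading, but it would require the insertion or Cre to act broadly in precursors. Developing B cells use the mu and delta constant regions, which we leave intact, and we have removed the neomycin cassette that could disturb the locus. Ighg3 is transcribed mainly after activation, so labelling and ablation should largely spare precursors and naive follicular cells. Any broad loss would also be evident in our spleen counts.

The straightforward reading holds. We compare our eight mice per group at seven weeks, taking labelled B-1a cells as previously activated and any fall in IgM as reflecting loss of the Ighg3-marked population.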